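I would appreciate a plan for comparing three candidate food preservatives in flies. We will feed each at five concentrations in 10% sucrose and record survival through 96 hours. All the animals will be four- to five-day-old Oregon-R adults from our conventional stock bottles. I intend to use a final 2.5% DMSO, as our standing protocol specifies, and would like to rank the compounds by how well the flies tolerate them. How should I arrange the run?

Keep your 2.5% DMSO and follow the standing protocol. That concentration becomes a problem when young Oregon-R adults on sucrose solution are germ-free, because the solvent alone then causes significant mortality. Yours all come from conventional bottles, and conventional flies of this strain and age tolerate it on this diet for 96 hours. Reducing it to 0.25% would demand stocks ten times as concentrated and make comparison with your other runs less direct.

1. Dissolve each preservative in DMSO at 40 times each intended final concentration. Separate stocks keep the solvent constant across the dose series.

2. Make each feeding solution with 250 µL of stock in a final 10 mL of 10% sucrose. Check that the compound stays dissolved after dilution.

3. Prepare the vehicle control with 250 µL of pure DMSO in the same final volume. Include plain sucrose as the ordinary check on fly health and handling.

4. Assign flies at random to three vials per treatment, with equal numbers and the same sex composition in each. Fifteen compound treatments and two controls require 51 vials.

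5. Hold all vials at the same temperature, humidity and light cycle, and mix their positions in the rack. Replenish the solutions on a common schedule so that none dries out.

6. Count dead flies at 24, 48, 72 and 96 hours, recording escapes separately and keeping the counts for each vial distinct.

7. Compare each dose with the vehicle control and fit a dose-response curve for each compound, allowing for variation between vials. Where the doses span 50% mortality, estimate the median lethal concentration and its confidence interval.

You need no separate solvent pilot for this design. Make the 40× stocks and run the comparison at 2.5%.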